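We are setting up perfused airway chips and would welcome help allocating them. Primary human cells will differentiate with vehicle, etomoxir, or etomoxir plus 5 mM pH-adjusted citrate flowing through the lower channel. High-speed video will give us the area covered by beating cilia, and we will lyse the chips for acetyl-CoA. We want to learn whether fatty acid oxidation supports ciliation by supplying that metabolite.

Give citrate its own set of chips. In mouse airway cultures, 5 mM suppresses ciliated cell transcripts even with the pH corrected. Should your cells respond similarly, sparse cilia under the combination would be uninterpretable, however much acetyl-CoA rose. Experience with these supplements is mixed across labs, so find out on your device.

Run citrate alone, pH- and sodium-matched vehicle, etomoxir and the combination in at least three independent cultures, with day 0 recordings. If citrate reduces coverage, step the concentration down in the hope of finding one that is both tolerated and sufficient. Repeat the rescue there, and only afterwards check that acetyl-CoA is replenished. A failure weighs against shortage only when both conditions hold.

On chips without etomoxir, restrict cytosolic acetyl-CoA production from the onset of differentiation. Try BMS-303141 or knockdown of SLC25A1 or ATP citrate lyase. These reduce ciliation in primary human airway cultures, although not all labs see a defect on targeting this pathway. Normal coverage means little until histone acetylation confirms depletion, while reduced coverage would fit your idea without establishing how etomoxir works.

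Spend the first batch on the four-arm video comparison and postpone the acetyl-CoA assays.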